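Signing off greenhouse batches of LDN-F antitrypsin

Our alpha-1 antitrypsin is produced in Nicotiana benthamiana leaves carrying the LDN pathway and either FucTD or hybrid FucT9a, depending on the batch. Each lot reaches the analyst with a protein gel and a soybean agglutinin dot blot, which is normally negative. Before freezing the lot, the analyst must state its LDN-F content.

A blank lectin spot looks the same whether fucose conceals GalNAc or GalNAc is missing.

1. Test every lot, because FucT9a can yield abundant fucosylated terminal GlcNAc, and FucTD's mainly LDN-F output may vary with the carrier.
2. Obtain mass spectra of glycans freed by PNGase A, since missing GalNAc lowers the mass by 203 Da.
3. Repeat after adding β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, which strip unfucosylated antennae. Confirm this on an LDN-only control.
4. Divide each surviving product's intensity by the glycan total. Enter the two estimates separately, since pooling them inflates LDN-F.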